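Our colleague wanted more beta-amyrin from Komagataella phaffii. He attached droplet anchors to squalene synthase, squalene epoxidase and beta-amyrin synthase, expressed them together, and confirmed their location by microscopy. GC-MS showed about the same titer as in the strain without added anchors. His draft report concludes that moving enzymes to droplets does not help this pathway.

This conclusion may discard a useful fusion. Anchored proteins appear to compete for limited droplet surface, so two unhelpful fusions could be masking a good one. He should rebuild with one anchor per strain, starting with the epoxidase, whose substrate, squalene, most prefers oil. Beta-amyrin synthase comes next. He should try each facing inward and facing the cytosol, then combine only those that help alone. Co-anchoring is harmless in some labs' hands, so he must check for a penalty by running each combination beside the best single fusion.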